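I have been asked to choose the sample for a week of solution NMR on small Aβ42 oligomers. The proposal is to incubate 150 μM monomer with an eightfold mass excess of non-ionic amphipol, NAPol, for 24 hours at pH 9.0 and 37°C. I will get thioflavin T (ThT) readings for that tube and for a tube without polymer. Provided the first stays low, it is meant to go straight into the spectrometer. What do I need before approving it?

I need to see it on a grid. Monomer treated this way barely raises ThT fluorescence, yet forms fibrils that look as plentiful as those without polymer. We could spend the week interpreting a fibril-containing sample as a clean oligomer preparation.

At 24 hours, when the control should have fibrils, I'll dilute both samples to 15 μM. I'll leave 5 μL on a glow-discharged carbon grid for a minute, stain with 0.75% uranyl formate for another minute, and compare several fields by electron microscopy. I mustn't count little spheres as oligomers, as empty NAPol particles have about the same dimensions.

Why would the signal be so weak? Perhaps polymer covers the fibrils and excludes the dye, but that is an untested suggestion. Perhaps there really is less fibril, since a small share of the peptide can make a grid look busy. Neither answer changes my decision, because either way the tube contains fibrils.

If we also want to claim inhibition, I'll try pelleting, knowing that it isn't validated here. Preformed fibrils must first pellet in polymer while fresh monomer stays up. At the control plateau, I'd read ThT against matched blanks, spin, and measure total and supernatant peptide by HPLC. A clearly larger drop in fluorescence than in pelleted peptide would mean quantifying without dye, proportional drops would mean reduced aggregation, and no drop in either would let us keep ThT. None of that would reveal the mechanism.

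For the NMR, a different order of addition is more useful. Oligomers formed first in 5.5 mM dodecyl phosphocholine, under the same incubation conditions, can be given the eightfold NAPol for 20 minutes and then stripped of detergent with adsorbent beads. They show flat ThT and no visible fibrils after 24 hours. I'll recommend that route, and reject any tube with fibrils on its grid.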